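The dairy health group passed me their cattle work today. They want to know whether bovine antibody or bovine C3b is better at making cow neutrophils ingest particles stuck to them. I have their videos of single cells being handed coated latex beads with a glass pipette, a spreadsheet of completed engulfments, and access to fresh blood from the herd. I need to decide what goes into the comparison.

The spreadsheet tells me what a cow neutrophil does when handed a bead. Human neutrophils treated that way engulf both coatings readily, yet leave many C3b beads outside when they meet them in suspension. I don't know that cattle cells behave likewise, so I need to measure uptake after free mixing.

I'll prepare beads with covalently linked Atto647 oligonucleotide and equal opsonin densities, plus uncoated controls. My starting conditions will be ten beads per cell, shaken without serum at 37°C for 10–25 minutes, with coating reduced if uptake saturates. After chilling, half of each tube gets 1 µM complementary BlackBerry Quencher strand and half gets buffer. Both sit ten minutes on ice before fixation.

Only engulfed beads should escape quenching. From the cytometer I need the background-subtracted mean of every neutrophil, quenched (Q) and unquenched (U), since percent positive overlooks outside beads. Free beads supply r, their quenched signal over their unquenched signal. Assuming ingestion doesn't alter brightness, (Q/U − r)/(1 − r) is the fraction inside. I'll compare it cow by cow, verify location by confocal imaging, and limit my claim to beads.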